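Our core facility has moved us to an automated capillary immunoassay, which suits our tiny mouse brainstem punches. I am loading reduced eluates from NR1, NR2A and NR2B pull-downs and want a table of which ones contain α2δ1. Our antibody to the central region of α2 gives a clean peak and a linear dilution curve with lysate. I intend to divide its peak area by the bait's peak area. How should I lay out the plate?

Give each eluate three α2δ1 capillaries: an α2 N-terminal antibody for scoring, a δ1 antibody for confirmation, and your central antibody as an extra. Run input and IgG precipitate with each, and measure bait separately.

Capillaries still depend on epitope recognition. Your antibody could respond linearly to lysate while missing the form bound to one subunit, and dividing by bait would preserve that false zero.

Choose separation ranges covering both α2 and the small δ1 chain. Locate their peaks using input, since apparent masses can differ from gels, and make sure IgG peaks do not overlap them.

Enter "associated" when N-terminal and δ1 areas exceed IgG in repeated pull-downs. Enter "not detected" only when bait is plentiful and all three antibodies are negative. Recheck any table showing NR2 without NR1.

Within the linear range, calculate central area divided by N-terminal area. Differences between baits that survive loading to equal N-terminal area suggest unequal recognition. This is your own test of an effect that has slim evidence behind it and has not been proven to involve glycans.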